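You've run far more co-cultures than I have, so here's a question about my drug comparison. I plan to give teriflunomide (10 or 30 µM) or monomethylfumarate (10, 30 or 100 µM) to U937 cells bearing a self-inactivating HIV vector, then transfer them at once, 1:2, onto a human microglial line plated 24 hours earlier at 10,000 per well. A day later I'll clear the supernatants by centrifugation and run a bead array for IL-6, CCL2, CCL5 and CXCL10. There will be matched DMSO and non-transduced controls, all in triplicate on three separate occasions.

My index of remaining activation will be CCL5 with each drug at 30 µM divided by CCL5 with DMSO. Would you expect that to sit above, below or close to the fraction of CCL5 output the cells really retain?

My first thought is that it should sit close. Drug and DMSO wells start with the same cells, collect CCL5 over the same period and go through the same assay, so the ratio of concentrations should follow the ratio of output.

What could pull it below the true figure is cell death, because fewer living cells would look like quieter cells. That would need a sizeable share to die early enough to miss much of the day's secretion. Is that likely at 30 µM? Monomethylfumarate is much less reactive than dimethyl fumarate, and this is a mild dose for cultured cells. Teriflunomide restricts pyrimidine synthesis, which at this concentration mainly slows division, and much of it will be protein-bound if your medium contains serum. You also transfer the cells immediately, so there is no pretreatment during which numbers could drift apart.

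Could slower division matter by itself? Taking a U937 doubling time of roughly a day or more, even instant, complete arrest would lower their average number over the collection period by only about 30% at most. Partial slowing that develops as nucleotide pools fall should cost far less, perhaps 10% as a rough estimate, which is similar to ordinary variation between wells.

So I'd expect your index to be close to the fraction really retained, for both drugs. Calculate it against the matched DMSO wells within each occasion, then summarise the three independent ratios.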